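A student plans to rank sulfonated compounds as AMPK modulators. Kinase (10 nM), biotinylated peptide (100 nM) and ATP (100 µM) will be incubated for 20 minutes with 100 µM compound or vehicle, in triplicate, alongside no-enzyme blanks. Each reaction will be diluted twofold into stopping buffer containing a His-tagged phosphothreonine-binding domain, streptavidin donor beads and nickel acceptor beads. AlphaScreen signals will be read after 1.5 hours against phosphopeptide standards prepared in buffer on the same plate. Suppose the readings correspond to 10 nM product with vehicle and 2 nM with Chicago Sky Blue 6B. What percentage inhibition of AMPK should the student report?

Taken at face value, a fall from 10 nM to 2 nM is 80% inhibition. That calculation assumes that product gives the same signal in the compound wells as in the buffer standards.

Here it will not. Chicago Sky Blue 6B is an intense blue dye, and twofold dilution leaves 50 µM in the detection mixture. It absorbs strongly around 600–620 nm, overlapping the AlphaScreen emission at 520–620 nm. With a rough extinction coefficient of 50,000–100,000 per molar per centimetre, a 2 mm path gives a peak absorbance of about 0.5–1. That could remove much of the signal even with fully active kinase. The no-enzyme blanks have no product signal to quench, and the standards contain no dye, so neither corrects for this.

The student should add dye to finished vehicle reactions and to the standards to measure the interference, then retest with a method that separates product from dye, such as radiometric filter binding.

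No percentage inhibition can be reported yet. The data show an 80% fall in apparent product, which could be partly or entirely a detection artefact.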